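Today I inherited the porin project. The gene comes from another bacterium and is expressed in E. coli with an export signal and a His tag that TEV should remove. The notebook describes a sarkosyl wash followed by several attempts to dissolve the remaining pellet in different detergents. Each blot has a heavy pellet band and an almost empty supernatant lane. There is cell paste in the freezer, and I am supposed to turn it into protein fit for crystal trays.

All those attempts share the sarkosyl wash. That step can leave a recombinant porin resistant to a detergent that would release it from untreated membranes, even if the same procedure suits its original host. I cannot infer misfolding yet, and more detergents on that pellet may get me nowhere.

My priority is to prepare fresh total membranes and split them, giving only half the wash. I will extract small portions of each with 1% SB3-14 or 5% Elugent, then blot equivalent amounts of every supernatant and pellet, plus the wash itself. The evidence for this effect is narrow and its mechanism unknown, so I need my own comparison. If the washed material gives good recovery, sarkosyl can stay. I will also try TEV in each detergent, since it can be inactive in SB3-14 while working in Elugent.

If direct extraction with Elugent looks best, I will proceed as follows.

1. I will homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent with EDTA-free protease inhibitors, and rotate overnight at 4 °C.
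2. I will keep the supernatant after one hour at 100,000 × g.
3. After diluting fourfold to 1.25% Elugent, I will recirculate it over nickel resin overnight at 4 °C.
4. I will wash with buffer containing 0.25% Elugent and 30 mM imidazole, then elute at 250 mM imidazole.
5. I will cleave with His-tagged TEV overnight at room temperature while dialysing to 10 mM imidazole, then collect the flow-through from a second nickel pass.
6. Because Elugent is a mixture, I will exchange into 0.45% (w/v) C8E4 by gel filtration.

The columns should remove the inner membrane proteins that sarkosyl would have cleared. Only then will I judge folding, from the oligomeric state on gel filtration and the gel mobility of unheated versus boiled samples.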